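How can a correctly made mutant give the wrong answer? Take a yeast strain that fails in the heat because one protein is unstable. Deleting a second gene seems to cure it. Yet the cured cells may have regained the protein, possibly through a compensating mutation favoured during growth.

Or delete both copies of a gene in the fungus Candida. The clones live, so you call the gene dispensable. But every clone can have lost the differences between its two copies of a chromosome along much of its length, possibly because only such cells survive. In both cases, the cells you end up testing differ from those you meant to test.

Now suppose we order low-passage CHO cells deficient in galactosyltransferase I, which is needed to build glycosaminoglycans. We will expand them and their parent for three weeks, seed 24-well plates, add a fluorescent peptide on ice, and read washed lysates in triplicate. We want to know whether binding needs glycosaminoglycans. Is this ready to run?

Again, generations separate making the mutant from measuring it, so its makeup can shift. Our counterpart of the recovered yeast protein is heparan sulfate. Even a low-passage stock can contain cells that make it, and they can dominate within weeks. Nobody knows how often, or whether they are revertants, contaminants or original residents. At ninety percent producers, only a tenth of the true difference remains, and a lysate hides why. We would wrongly declare binding independent of glycosaminoglycans.

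So add a step. At the assay passage, let trypsinised cells recover for an hour, then stain both lines with the heparan sulfate antibody 10E4, including a viability dye and a secondary-only control. Inspect the flow histograms. If the mutant has a positive subpopulation, subclone at 0.5–1 cell per well and measure binding on a uniformly negative clone.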